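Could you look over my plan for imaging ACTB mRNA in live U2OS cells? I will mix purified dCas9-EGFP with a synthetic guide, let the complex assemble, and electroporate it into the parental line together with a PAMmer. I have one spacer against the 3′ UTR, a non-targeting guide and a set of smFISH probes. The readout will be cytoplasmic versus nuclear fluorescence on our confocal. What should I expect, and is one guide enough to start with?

One guide is a reasonable start. There is a problem with similar experiments in cells that stably express fluorescent dCas9 from a strong constitutive promoter. There, a single U6 guide cassette plus PAMmer can give no obvious cytoplasmic labeling, because guide dose can limit how much dCas9 relocates, and tandem cassettes help. You are loading the protein before it enters the cell, so cassette number is irrelevant.

Here is how I would proceed.

1. Assemble the complex by your usual protocol, with enough guide to load the protein. Any unloaded fluorescent dCas9 only adds background.
2. Prepare the non-targeting complex in the same way, using equal amounts of protein, guide and PAMmer.
3. Electroporate both under identical conditions. Include cells that receive no protein, so that you can measure autofluorescence.
4. Once the cells have recovered and attached, image at several times with fixed settings. The delivered protein is not replenished, so find the useful window in this first run.
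5. In healthy cells that took up protein, outline the nucleus and cytoplasm and subtract background. Record the absolute cytoplasmic intensity and divide it by the nuclear intensity to get the ratio.
6. Fix the cells and compare the EGFP pattern with ACTB smFISH.

If targeting works, expect more cytoplasmic signal than the control gives, in a pattern that agrees with smFISH. Expect bulk labeling, since one EGFP per transcript is unlikely to give clear individual spots. Delivered protein can also sit in the cytoplasm without binding anything, so cytoplasmic fluorescence alone proves little.

If the control looks the same, treat the signal as nonspecific and check delivery, complex assembly, the PAMmer and the spacer. If your guide exceeds the control and smFISH agrees, go ahead with the single preloaded guide as planned.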